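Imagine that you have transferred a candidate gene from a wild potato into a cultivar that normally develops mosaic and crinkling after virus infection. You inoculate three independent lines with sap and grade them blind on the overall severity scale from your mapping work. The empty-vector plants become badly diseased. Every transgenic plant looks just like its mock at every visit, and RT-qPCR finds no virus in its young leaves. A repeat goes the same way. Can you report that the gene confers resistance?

Yes, and you can use the grades you already have. An overall grade misleads when a gene protects only partly, so that one lingering symptom holds the number up and conceals the improvement in another. That is when you need a score for each symptom. But look at these potatoes. They match their mocks throughout, so nothing is lingering, and separate scores would simply say "absent" twice. Compare the overall grades with those of the empty-vector plants, present the virus measurements beside them, and report resistance under the conditions tested.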